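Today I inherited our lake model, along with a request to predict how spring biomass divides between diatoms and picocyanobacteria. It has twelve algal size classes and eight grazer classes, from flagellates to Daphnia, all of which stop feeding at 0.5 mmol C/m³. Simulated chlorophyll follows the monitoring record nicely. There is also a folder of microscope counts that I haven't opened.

Flagellates and Daphnia share one feeding cutoff here. That can shelter picocyanobacteria, the strongest nutrient competitors, and leave diatoms scarcest while chlorophyll looks fine. I'll make the cutoff rise with grazer volume V in µm³, using T = 0.012·V^0.27 mmol C/m³, and let each grazer feed only on its summed, preference-weighted prey above T. Flagellates can then crop tiny cells while diatoms build up. This scaling is marine and thinly supported, so I'll rerun the old version alongside it and compare both with biomass from those counts.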